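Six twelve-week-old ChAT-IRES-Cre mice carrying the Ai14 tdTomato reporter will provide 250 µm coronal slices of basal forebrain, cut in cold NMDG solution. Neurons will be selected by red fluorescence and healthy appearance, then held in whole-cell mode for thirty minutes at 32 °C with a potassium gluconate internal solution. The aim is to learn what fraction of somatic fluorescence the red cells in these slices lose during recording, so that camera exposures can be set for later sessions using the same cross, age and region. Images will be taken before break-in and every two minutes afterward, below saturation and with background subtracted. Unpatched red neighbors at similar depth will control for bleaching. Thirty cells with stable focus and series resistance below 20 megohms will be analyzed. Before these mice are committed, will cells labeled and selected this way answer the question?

Ai14 reports any past Cre activity, so a red neuron need not be cholinergic at twelve weeks. That would matter for a claim about cholinergic physiology. Here the population of interest is simply the red cells, and later sessions will draw on the same cross, age and region. Any unexpected cell types belong in the sample, and choosing healthy cells mirrors what those sessions will do.

The tdTomato in this reporter is a soluble protein of about 54 kilodaltons. After break-in it can diffuse into the pipette, whose volume dwarfs the cell's, while protein from the dendrites partly replenishes the soma. Appreciable dimming over thirty minutes is therefore plausible, and it is the very loss being measured. Escaped protein still fluoresces, but it is diluted as the pipette widens, and the tip overlying the soma holds too little volume to hide much of the decline. Leakage from cells damaged during slicing precedes the baseline image, and each neuron is compared with its own starting value.

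Could the signal fall for other reasons? The fluorophore is insensitive to modest pH changes near neutrality, so an ordinary gluconate internal should not quench it. Bleaching and lamp drift will appear in the unpatched neighbors, which share the temperature, illumination and approximate depth. Stable focus, background subtraction and unsaturated images remove the main remaining optical errors. Slight swelling could dilute the label, but that too is dimming the camera must accommodate.

The series resistance limit does favor cells with good access, which should lose protein faster. However, 20 megohms is a conventional cutoff, and later recordings with poorer access would tend to stay brighter, an easy error to tolerate when the starting image is below saturation. Thirty cells from six mice, sampled every two minutes, should show the typical course and its spread well enough to choose exposures.

The size of the loss cannot be predicted closely, but there is good reason for confidence that these cells will reveal it. The mice can be committed to the experiment as designed.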